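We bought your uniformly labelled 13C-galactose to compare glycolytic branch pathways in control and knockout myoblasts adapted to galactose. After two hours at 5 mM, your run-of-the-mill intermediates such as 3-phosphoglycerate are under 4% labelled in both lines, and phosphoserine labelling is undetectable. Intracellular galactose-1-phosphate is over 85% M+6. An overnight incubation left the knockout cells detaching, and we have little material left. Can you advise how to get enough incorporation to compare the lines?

More galactose or a longer incubation is unlikely to help. With galactose-1-phosphate over 85% labelled, the tracer is getting in, but onward flow is probably slow.

Instead, spike uniformly labelled 13C-glucose into the existing galactose medium and quench at 10 and 30 minutes. Glucose labels 3-phosphoglycerate quickly, and a defect established over days can survive so brief a pulse. Pilot the lowest effective dose on control cells to spare your knockouts. Confirm similar 3-phosphoglycerate labelling between lines, then compare phosphoserine and serine M+3 fractions. Other branches need their own pilot.

This measures routing of new glucose, not flux on galactose, and could miss a quickly reversed defect. Cross-check against unpulsed pool sizes, or try alpha-15N-glutamine for two to four hours, comparing serine labelling relative to glutamate.

In your existing data, poor UDP-hexose labelling suggests a bottleneck at GALT, while good labelling with little in glucose-6-phosphate suggests slow exit or dilution from glycogen or serum glucose. Use dialysed serum either way.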